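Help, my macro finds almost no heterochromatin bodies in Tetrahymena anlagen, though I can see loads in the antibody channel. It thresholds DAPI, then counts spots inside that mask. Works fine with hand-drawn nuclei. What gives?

Most likely your threshold cuts the bodies out as holes, so the macro never looks there. These bodies are normally DAPI-dim in Tetrahymena, probably because their DNA binds the dye poorly despite being concentrated. Hand-drawn outlines include those holes. Overlay the mask on the antibody channel, and you should see the missing spots sitting in gaps or edge notches.

Make the mask solid before counting. In Fiji, duplicate the DAPI channel, apply a Gaussian blur with a sigma of about 0.3 to 0.5 µm, threshold, and run Fill Holes. Peripheral bodies leave open notches, so dilate by about one body radius before filling, then erode by the same amount. Use Analyze Particles with "Include holes" to make the ROIs, and count on the original antibody channel.

If whole anlagen are missing from the mask, the bright micronuclei or old macronucleus are probably pulling the threshold too high. Try Triangle or Li, then exclude the other nuclei by size and DAPI brightness. If the mask looks right but the selection covers the background, set "Black background" explicitly in the macro.

Should thresholding stay unreliable, segment on the normalized, summed DAPI and antibody channels, or try Cellpose. Check the new counts against about twenty hand-drawn nuclei spanning your stages and genotypes, and rerun earlier batches, since the old mask may have undercounted some stages more than others.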